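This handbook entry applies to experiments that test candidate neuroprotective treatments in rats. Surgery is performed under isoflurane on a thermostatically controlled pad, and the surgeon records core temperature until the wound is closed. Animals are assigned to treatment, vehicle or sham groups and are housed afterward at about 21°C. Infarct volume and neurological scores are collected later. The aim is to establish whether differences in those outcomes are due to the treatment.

Provide warmth for about six hours after surgery, and log core temperature for 24 hours. Without that warmth, expect a rat that left the pad at 37°C to reach about 34.5°C some 45 minutes after waking, whichever group it belongs to. Waking quickly offers no guarantee, because the anesthetic promotes heat loss, lowers heat production and can leave temperature control impaired afterward.

1. Run a pilot with both sham and stroke animals, using implanted loggers that read about every five minutes. Spot checks beginning at two hours may show only the recovery. The size of the fall is extrapolated from rats without stroke and will vary with strain, anesthetic and room, so we need our own traces.
2. Measure the air temperature next to the cages. Once the rat leaves the pad, its surroundings strongly affect how much heat it loses.
3. Stand half of each cage on a 37°C mat for about six hours. The rat can then seek heat or move away from it. Do not omit this in anticipation of fever. Hypertensive rats can remain around 37–38°C after filament occlusion even when warmed. Fever is possible if ischemia reaches the hypothalamus, which depends on filament design and occlusion duration, so look for it in the pilot.
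4. Tabulate each animal's lowest temperature, when it occurred and the time spent below a preset limit, such as 36°C. Compare treatments and check the actual values, because groups can agree while all are hypothermic. A mean curve alone understates individual troughs.
5. Keep recording through 24 hours, and prolong warming where necessary. Some animals occasionally slip below 35°C after heating stops.
6. Accept a treatment benefit only after confirming it at measured normal temperature. Cooling is itself protective and could amplify a drug's action, although it has not been shown that this explains disagreements between drug studies.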